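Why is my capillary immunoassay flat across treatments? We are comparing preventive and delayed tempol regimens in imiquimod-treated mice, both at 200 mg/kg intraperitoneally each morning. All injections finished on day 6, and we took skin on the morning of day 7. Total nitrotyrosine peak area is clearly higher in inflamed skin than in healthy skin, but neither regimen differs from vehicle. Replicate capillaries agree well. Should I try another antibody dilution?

Your last injection came a full day before harvest. Tempol is short-acting, and skin nitrotyrosine drops within 30 minutes of a dose, then climbs back to the diseased level by the following morning. Capillaries cannot recover a difference that has already left the tissue, and your assay does distinguish healthy from inflamed skin.

Repeat both regimens with euthanasia half an hour after the final injection. Give each a vehicle group handled identically, including the time elapsed since imiquimod. Dose the mice one at a time on a staggered timetable, and freeze the skin as soon as it is cut. Continue summing the area across all nitrated protein peaks, normalize to a loading control, and compare each regimen with its own vehicle group.

Label your existing data as 24-hour measurements. They do not establish that either regimen failed, and histology is a better guide to which protects more. The time course is only sparsely mapped, so add an intermediate harvest if you need to know how long suppression lasts.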